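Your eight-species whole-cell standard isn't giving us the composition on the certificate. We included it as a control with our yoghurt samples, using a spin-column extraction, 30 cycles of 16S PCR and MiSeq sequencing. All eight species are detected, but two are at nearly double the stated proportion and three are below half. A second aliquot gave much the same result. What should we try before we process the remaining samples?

Try adding or strengthening bead beating first. Uneven lysis is the likeliest cause of a repeatable skew with a spin-column extraction, especially if your three low species are Gram-positive and the two high ones are Gram-negative.

Before using more sample, check that you are comparing against the expected 16S copy percentages. These differ from cell or genomic DNA percentages, sometimes enough to explain a twofold gap. If the mismatch remains, work through these causes:

- Tough cells may be surviving extraction. Use 0.1 mm beads for three 1-minute bursts at about 6 m/s, cooling between bursts, or 10 to 20 minutes on a vortex adapter. If recovery stays low, pretreat with lysozyme (20 mg/ml) and mutanolysin for 30 to 60 minutes at 37 °C.
- PCR may be favouring some templates. Try 25 cycles with about 10 ng DNA and a high-fidelity polymerase. Check all eight species for primer mismatches, especially near the 3′ end. A mismatched species can still come out high if the others amplify worse, so confirm the bias with purified DNA before changing primer pair.
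- The analysis may be losing or mislabelling reads. Compare at genus level, and make sure trimming leaves at least 20 bases of overlap for merging.

You can separate these in one small run. Extract the standard with and without the stronger lysis, then amplify both extracts and a purified DNA standard at 25 and 30 cycles. If the DNA standard looks right while your original extraction stays skewed, lysis is responsible. If both show the same skew, look to PCR or analysis.

Include a blank and one yoghurt extracted both ways, since Streptococcus and Lactobacillus also resist lysis. Some bias will remain, so getting each species within roughly 1.5-fold of its expected value is a reasonable working target. Once you have settled the method, use it throughout, and re-extract the earlier yoghurts if the lysis step changes.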